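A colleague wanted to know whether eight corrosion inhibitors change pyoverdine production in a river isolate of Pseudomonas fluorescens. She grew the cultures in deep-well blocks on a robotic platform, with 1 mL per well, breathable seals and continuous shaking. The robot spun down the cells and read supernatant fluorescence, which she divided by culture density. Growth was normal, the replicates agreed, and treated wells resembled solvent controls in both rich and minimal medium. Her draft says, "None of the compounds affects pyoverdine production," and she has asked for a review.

The conclusion needs a retest in well-aerated flasks. Pyoverdine production depends partly on oxygenation, and deep wells can run short of oxygen despite shaking and breathable seals. If the controls are already held back, an inhibitor may make little visible difference. Both media were tested in the same blocks, so their agreement leaves this possibility open. Even a loss of half the pigment or more in flasks could go unseen in wells.

I recommend the following work.

1. Put 5 mL of the minimal medium in 50 mL Erlenmeyer flasks, inoculate, and shake at about 180 rpm. Keep to this one-tenth fill.
2. Include all eight compounds, each at the highest screened concentration that permits normal growth. The existing data offer no basis for a shortlist.
3. Run blocks alongside with the same inoculum, medium, solvent and temperature. Give each format its own solvent controls and at least three biological replicates, and use growth curves to sample comparable phases.
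4. Read supernatant fluorescence, correct it with blanks that include compound without cells, and divide by culture density.
5. Within each format, calculate R = normalized treated signal / normalized control signal, with a confidence interval. The percent reduction is 100 × (1 − R).
6. Compare R between formats, then compare the controls. Weaker control production in blocks suggests that the blocks are limiting.

If both sets of intervals exclude a meaningful change, report no substantial effect under the named conditions. If the formats disagree, report both and run dose responses in the responsive one. Until then, the sentence should specify deep-well cultures.

Evidence for this masking is narrow, and this isolate may not show it. Flasks also change mixing, compound dispersal and contact with plastic, so before blaming oxygen, vary the fill in identical flasks and ideally measure dissolved oxygen.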